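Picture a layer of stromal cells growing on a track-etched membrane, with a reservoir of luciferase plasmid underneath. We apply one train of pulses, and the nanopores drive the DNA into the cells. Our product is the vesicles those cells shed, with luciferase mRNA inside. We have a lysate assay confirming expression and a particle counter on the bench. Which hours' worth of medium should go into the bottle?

Start collecting immediately after the pulses, and let measurements of both cargo and particles tell you when to stop. Change the medium every four hours through hour 32. From each portion, purify small vesicles by size exclusion, count them, and quantify DNase-treated RNA against synthetic mRNA standards. Total copies up to any hour give your yield. Divide by total particles and you have pooled loading. Close the bottle once new portions bring plenty of particles and little message.

Why not allow a day for packaging and export? Because vesicle mRNA can crest as soon as cellular mRNA does, at about eight hours, and then drop steeply. Particle output crests later, around twelve, and the cells can stay full of transcript into the next day. Your lysate and your counter can both look encouraging while you collect mostly empty vesicles.

Try zero to sixteen hours first, or stop at eight to twelve if loading matters most. Those timings rest on one cell type and device, so measure them on your own membrane.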